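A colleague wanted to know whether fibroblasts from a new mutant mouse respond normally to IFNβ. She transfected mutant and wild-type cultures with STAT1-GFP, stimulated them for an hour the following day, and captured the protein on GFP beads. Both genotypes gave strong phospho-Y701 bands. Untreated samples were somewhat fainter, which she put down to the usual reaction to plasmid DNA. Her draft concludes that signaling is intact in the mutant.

The blot establishes that a kinase can reach STAT1-GFP, but it leaves the receptor pathway unproven. Her wild-type cells barely respond above baseline, which leaves little room to see a defect. Overproducing STAT1 can by itself lead to Y701 phosphorylation, enough to hide a severalfold loss of signaling, and the beads collect that protein along with the rest.

She should repeat the comparison with no plasmid, reading endogenous STAT1 in wild-type, mutant and Ifnar1-knockout cells, each with and without IFNβ. For every genotype, she should normalize phospho-Y701 to total STAT1 and express the stimulated value relative to the resting one. Her conclusion holds if the mutant matches wild type while the knockout stays flat. Reading the endogenous band in her old lysates is no substitute, since transfection may have activated it too.

Her explanation for the resting bands also needs testing. Type I interferon released in response to DNA would leave transfected knockouts blank, whereas overexpression could leave a band. The latter effect rests on little evidence and is not universal, so those lanes should decide.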